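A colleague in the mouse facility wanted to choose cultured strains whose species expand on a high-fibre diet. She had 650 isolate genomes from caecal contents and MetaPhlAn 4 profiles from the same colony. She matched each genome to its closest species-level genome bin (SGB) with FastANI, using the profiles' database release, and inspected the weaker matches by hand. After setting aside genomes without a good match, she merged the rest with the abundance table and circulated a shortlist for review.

The two sides of this merge were named in different ways: the isolates by whole-genome identity, and the table rows by marker genes. A shared release does not make those equivalent. MetaPhlAn can report every member of a well-matched bin under another SGB, so inspecting weak matches offers little protection, and neither would a second whole-genome tool. A fibre responder could be missing from her shortlist, or a strain could be credited with its neighbour's response.

Her FastANI run remains useful, provided it used centroids, or representatives where none exist. Best hits above 94% identity, with matched fragments exceeding 30% of query fragments, can serve as interim labels. These are working values from human gut bacteria, and she will have to measure how often the labels disagree in mice.

She should retrieve all the genomes she set aside and add randomly chosen members of every assigned bin. Three to five apiece is reasonable, though untested. From each genome on its own, she should simulate tenfold coverage with ART at the caecal libraries' read length, then run MetaPhlAn with the original version, database and parameters. A clean isolate should return one dominant SGB. Several sizeable ones point to contamination or ambiguous markers.

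A table of interim against reported labels then decides each bin. Agreement needs no action. If every tested member returns the same different SGB, the entire bin adopts it. If the answers conflict, all members need profiling and individual decisions. The genomes she set aside rejoin under their profiler labels, and only those unplaced by both methods stay out.

She should document both assignments and her choice, then repeat the merge with identifiers exactly as printed, group suffixes included. Bins often cultured yet absent from every mouse deserve a last look. Where the profiler misses an isolate's own reads, its abundance, and therefore its diet response, should be listed as unknown.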